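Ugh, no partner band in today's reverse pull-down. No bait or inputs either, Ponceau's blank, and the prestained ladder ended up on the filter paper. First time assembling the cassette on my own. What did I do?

You almost certainly transferred backwards, with either the gel and membrane swapped or the cassette facing the wrong way. The proteins ran out of the gel away from the membrane, which is why the ladder is on the paper. It's a very common slip, and it says nothing about whether your pull-down worked.

SDS-coated proteins move towards the positive electrode, so the membrane must be on that side of the gel. For the usual wet tank, build on the black half of the cassette in this order: sponge, paper, gel, membrane, paper, sponge. Roll out the bubbles, close it, and put the black half facing the black side of the holder. Check that the leads go red to red, too. On most semi-dry units the bottom plate is positive, so the membrane goes under the gel.

Today's blot isn't worth rescuing, so rerun any leftover eluate and input. If you kept the beads, boiling them again in sample buffer may recover enough for a look. Otherwise you'll need to repeat the pull-down.

Next time, load only half the eluate and freeze the rest. About ten minutes into the transfer, switch off and carefully lift a corner without shifting the gel to check that the ladder is appearing on the membrane. If you use PVDF, remember to wet it in methanol first.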